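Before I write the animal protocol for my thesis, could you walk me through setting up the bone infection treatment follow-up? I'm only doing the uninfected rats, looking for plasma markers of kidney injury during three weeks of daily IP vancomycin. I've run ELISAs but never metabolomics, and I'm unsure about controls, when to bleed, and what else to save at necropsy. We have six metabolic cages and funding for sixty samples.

I'd use twelve rats, six on vancomycin and six on IP saline, with plasma at baseline and days 3, 7, 14 and 21. That makes sixty samples, so ask whether the facility charges for pooled QCs. If it does, bank day 14.

Match the infection study's strain, sex, dose and any sham surgery. Kidney injury in rats often takes 200 to 400 mg/kg daily, and treatment doses may cause little damage, so pilot yours. Agree dilution and humane endpoints with your vet, as vancomycin irritates the peritoneum.

Take about 200 microlitres of tail or saphenous blood just before dosing, at the same hour and feeding state. Use one anticoagulant, spin cold within 30 minutes and freeze aliquots at minus 80 °C. Request untargeted LC-MS in one randomised batch, or a targeted panel if you need concentrations.

Run the metabolic cages in two staggered sets of three treated and three control rats, after acclimatisation. Collect chilled urine after each bleed so cage stress doesn't affect the plasma. Urinary KIM-1 and clusterin ELISAs will show injury earlier than plasma creatinine, so budget for those separately.

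Even given IP, repeated vancomycin can lower plasma hippurate and secondary bile acids, probably by affecting gut bacteria. House the groups separately and freeze feces at each bleed. Before calling a bacterial metabolite a kidney marker, check it against KIM-1, histology and, if needed, fecal vancomycin and 16S profiles.

At necropsy, fix one kidney in formalin for blinded scoring. Freeze the other, along with liver, cecal contents and plenty of plasma for creatinine, urea and vancomycin levels.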